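**Handout: Preserved on paper**

Acidic residues, placed in a secretory protein to disable its export signal, can make it run faster on a gel. In cell-free translation, the adjacent sugar attachment site goes unused, possibly because the transferring enzyme recognises it poorly. A feature can thus look intact and still fail after an edit aimed at something else.

**Exercise**

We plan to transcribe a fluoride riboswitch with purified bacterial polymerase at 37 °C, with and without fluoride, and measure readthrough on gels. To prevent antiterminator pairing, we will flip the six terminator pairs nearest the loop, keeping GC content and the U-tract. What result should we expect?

**Solution**

The design assumes that a structure still works because its recognised features remain. Here the antiterminator corresponds to the export signal, and the terminator to the sugar site. If only the first fails, readthrough stays low. If both fail, it may be high in both conditions, wrongly suggesting that the antiterminator is dispensable.

Either outcome is possible. Four loop-end flips suffice to impair one purine switch's terminator in cells, for unknown reasons, and this hairpin's tolerance needs measuring.

Make one, two, three and more flips from each end of the shared segment. Transcribe each mutant also without the aptamer and upstream antiterminator strand, keeping any aptamer bases that form part of the terminator hairpin. Interpret only those whose isolated terminators stop polymerase about as well as the wild-type terminator does.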